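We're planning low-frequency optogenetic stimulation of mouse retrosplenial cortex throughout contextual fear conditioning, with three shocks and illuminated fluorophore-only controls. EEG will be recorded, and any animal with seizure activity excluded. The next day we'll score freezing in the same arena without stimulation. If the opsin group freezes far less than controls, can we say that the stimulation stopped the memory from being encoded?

Best answer: Seizure-induced amnesia would be most people's first thought, but your EEG exclusion deals with it. Consider instead that your mice will learn amid imposed activity, and be asked to remember without it. An intervention meant to disrupt learning can end up among the things needed for recall. Take it away, and stored information may go unexpressed.

That can happen when hippocampal somatostatin cells are silenced during shocks: the mice freeze little until the cells are silenced again, probably because the manipulation influenced which neurons joined the memory. Your imposed rhythm might become a similar requirement, whatever the mechanism, making encoding look worse than it was. Results vary from lab to lab, and I can't say that it will happen in your preparation, so test it.

Low freezing without stimulation isn't enough for your claim. At about 24 hours, before that test, replay the training stimulation without shocks for three minutes, between two-minute off periods. Do so in the training arena and a very different one, counterbalancing the order. Don't settle for the new arena alone: somatostatin silencing can work there, but low-frequency cortical stimulation, on thin evidence, restores freezing only in the training context.

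Compare the rise from baseline with fluorophore controls and with opsin mice shocked without light. Reversible, pairing-dependent freezing in either arena means that a memory formed. If it appears only in the training arena, suggest that retrieval needs both the stimulation and the context.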